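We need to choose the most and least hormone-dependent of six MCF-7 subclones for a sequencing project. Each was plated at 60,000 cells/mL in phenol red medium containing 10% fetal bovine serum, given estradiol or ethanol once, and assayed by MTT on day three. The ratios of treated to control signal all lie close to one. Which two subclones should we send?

The choice rests on R = (treated − blank)/(vehicle − blank), so consider what sets that ratio.

Vehicle growth depends on serum and on factors the cells secrete. Serum supplies only about 7 pM estradiol and phenol red adds little, so receptor saturation should not be assumed. The secreted factors, however, accumulate with cell number and time. They raise the denominator and blunt the additional growth from hormone, pushing R toward one. The present ranking could therefore reflect how heavily each subclone conditions its medium.

It follows that you must slow accumulation and remove what accumulates. Further doses remove nothing, and extra volume only dilutes modestly. Replate at about 10,000 cells/mL. After overnight attachment, withdraw all the medium and supply warm, fresh medium containing 1 nM estradiol or matched ethanol. Repeat that full exchange in every well every 24 hours.

Recalculate R against each subclone's own vehicle while cultures are subconfluent, verify it by counting, and then pick the extremes. The evidence is narrow and the benefit differs among subclones, so include unchanged wells for each.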